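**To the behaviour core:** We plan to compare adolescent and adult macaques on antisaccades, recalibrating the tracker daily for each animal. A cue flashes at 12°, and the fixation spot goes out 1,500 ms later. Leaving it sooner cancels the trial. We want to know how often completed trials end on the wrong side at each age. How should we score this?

**Reply:** Different head sizes might raise doubts about tracking, but your individual calibrations cover that.

Reducing many responses to one number can mislead when some are launched before processing is finished. In macaque gap tasks, saccades starting about 100 ms after the cue tend to be drawn to it, so an average confuses capture, lapses and timing. Labs report mixed results on that, and you would need to check it in any version allowing immediate responses.

That confusion requires early saccades among those scored, however. All of yours begin at least 1,500 ms after the cue, and a reflexive glance at the flash cancels the trial, placing it outside your question.

Ordinary percentages will do. Count first saccades within 45° of the goal as correct and within 45° of the cue as errors, listing the rest separately. Calculate each animal's error percentage, compare ages, and report it as error on completed delayed trials.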